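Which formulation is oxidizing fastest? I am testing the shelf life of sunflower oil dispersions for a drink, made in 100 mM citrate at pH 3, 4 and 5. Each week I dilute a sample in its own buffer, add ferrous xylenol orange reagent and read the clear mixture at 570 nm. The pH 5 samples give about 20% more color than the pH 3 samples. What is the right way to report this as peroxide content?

The usual move is to read everything against one curve, but that could manufacture your whole difference. Despite the reagent's strong acid, equal peroxide levels can give roughly a quarter more color in citrate at pH 5 than at pH 3. Make standards and a blank in each of your three buffers, matching batch and strength. Divide each blank-corrected reading by its own buffer's linear slope, then multiply by the dilution factor. Support for this effect comes only from cumene hydroperoxide, so also check recovery of a known lipid hydroperoxide addition in each formulation.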